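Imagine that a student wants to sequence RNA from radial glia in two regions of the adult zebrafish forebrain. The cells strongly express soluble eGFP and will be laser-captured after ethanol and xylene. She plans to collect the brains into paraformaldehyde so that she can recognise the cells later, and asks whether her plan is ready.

What should she reconsider? Fixation usually sacrifices RNA yield and quality, although untreated frozen tissue tends to fluoresce poorly.

What could she try instead? She could adapt an unfixed mouse preparation: perfuse with buffered saline, then 20% sucrose, soak overnight in 30% sucrose, and freeze in −40 °C isopentane. Bright microglia remain identifiable after dehydration, and section RNA integrity exceeds 8.

How should she decide? Fish may differ, so she should fully dehydrate and dry sections from one brain. Given distinct glia and integrity of roughly 8 or above, she should drop the fixative.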